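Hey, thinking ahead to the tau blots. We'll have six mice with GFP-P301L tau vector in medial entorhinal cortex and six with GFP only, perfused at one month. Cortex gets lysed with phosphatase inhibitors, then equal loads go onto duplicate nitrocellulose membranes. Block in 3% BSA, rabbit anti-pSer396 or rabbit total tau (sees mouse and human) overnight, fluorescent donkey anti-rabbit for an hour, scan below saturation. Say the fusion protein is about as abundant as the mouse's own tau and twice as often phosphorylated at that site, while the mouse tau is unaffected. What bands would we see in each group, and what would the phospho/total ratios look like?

The GFP-only mice should show just endogenous tau, a band or tight cluster at roughly 50–60 kDa, on both membranes. The GFP-P301L mice should show that same cluster at the same intensity, plus the fusion at roughly 80–95 kDa. If you set the control phospho/total ratio to 1, endogenous tau will be about 1 in both groups, the fusion about 2, and all tau bands summed in the P301L mice about 1.5.

GFP adds about 27 kDa, which separates the fusion cleanly from mouse tau, and neither antibody detects free GFP. On the total tau membrane, the fusion should be about as bright as the endogenous cluster. On the pSer396 membrane, it should be about twice as bright. The P301L lanes therefore hold twice the total signal and three times the phospho signal, giving 3/2. These are relative ratios, because two different antibodies won't give you the absolute fraction phosphorylated.

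Mouse IgG heavy chain also runs near 50 kDa, but perfusion removes most of it and your secondary is anti-rabbit, so it shouldn't contribute appreciably to the endogenous band. Having two rabbit primaries is fine because they're on separate membranes.

I'd box the upper and lower bands separately and normalise each ratio to the GFP-only mean, which will show both the twofold higher phosphorylation of the fusion and the unchanged mouse tau.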